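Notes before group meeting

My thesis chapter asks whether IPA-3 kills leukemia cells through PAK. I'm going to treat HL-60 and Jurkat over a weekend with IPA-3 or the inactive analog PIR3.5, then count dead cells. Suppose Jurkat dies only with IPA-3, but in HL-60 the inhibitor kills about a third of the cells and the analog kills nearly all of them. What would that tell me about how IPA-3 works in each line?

It would tell me that PIR3.5 is unusable as a control in those HL-60 cultures, and it would leave the mechanism of IPA-3 open. My temptation would be to say that a molecule which doesn't inhibit PAK kills even better, so the inhibitor must be nonspecific. But that assumes they share side effects, and they need not. Subtracting one count from the other makes the same assumption.

The pattern is a known one. With 20 μM for 48 hours, PIR3.5 kills some 90% of HL-60 cells and IPA-3 some 30%, although the analog is mild in most leukemia lines. Its cause is unknown, and I can't take for granted that my dose, lot and stock will reproduce it.

So I need vehicle in the same run. I'll divide a single culture of each line among DMSO and 20 μM of each compound, and count at 48 hours. If Jurkat's analog wells resemble DMSO while IPA-3 kills, I can use the control there, without claiming that it proves PAK dependence.

If HL-60 dies in the analog, I'll repeat with a second lot. After that I'll try a structurally unrelated PAK inhibitor and genetic depletion. A knockdown with no effect will count only if PAK2 phosphorylation at Ser141 has dropped, since Jurkat cells can lose most of their PAK2 to siRNA while keeping most of that signal.

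I also can't read a difference between the lines as a difference in their need for PAK just because the dose matched. Equal doses give unequal amounts of cell-associated IPA-3. I'll seed both at 2×10^5 cells/ml and measure the drug's own fluorescence by flow cytometry after one hour, exciting at 405 nm and collecting at 450 nm. Treated mean minus untreated mean, divided by cell volume, gives me relative exposure.

If the supposed result appears, I'll show all three raw counts, set the analog aside for HL-60 and start those follow-up experiments.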